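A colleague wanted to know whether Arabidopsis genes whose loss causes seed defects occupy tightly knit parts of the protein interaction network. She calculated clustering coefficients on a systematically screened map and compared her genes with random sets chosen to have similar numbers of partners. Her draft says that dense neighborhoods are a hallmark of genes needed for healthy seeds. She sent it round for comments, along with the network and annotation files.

The draft needs another control. Genes with a shared phenotype concentrate in certain processes, and processes differ in topology: complexes are dense, while metabolism is sparse. A list rich in ribosome assembly genes could look clustered for that reason alone. Neither a systematic screen nor equal partner counts removes this explanation. I recommend comparing against genes that do the same jobs but lack the known phenotype.

1. Collect Gene Ontology biological process annotations with their ancestors. Drop electronic annotations and those inferred from physical interactions, which would make the test circular.
2. Retain terms covering at least n genes whose children each cover fewer than n. Tune n to give several dozen terms.
3. Work only with annotated network genes. Remove seed-defect genes and those with related phenotypes from the control pool.
4. Draw a random set S equal in size to the seed list D, and calculate Σₜ(Dₜ − Sₜ)², using each set's count of genes carrying term t.
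5. Propose replacing a random member of S with a random pool gene outside it, and accept only if the score drops. Sampling term by term would fail because genes carry multiple annotations. Finish at zero or 100,000 proposals, confirming that the score has leveled off.
6. Restart to obtain 1,000 sets, and draw unmatched sets from that pool too.
7. Verify that matched sets score far lower, reproduce the mean number of terms per gene, and are not nearly identical. Repeat with finer terms.
8. Plot the seed genes' quantiles against both controls over the interquartile range. At each quartile, take p as the fraction of sets at least as extreme.

She should report both results. A vanishing gap is consistent with functional composition, while a surviving one goes beyond annotated function without proving causation. Support for this approach comes from human disease genes, so its effect in plants must be measured.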